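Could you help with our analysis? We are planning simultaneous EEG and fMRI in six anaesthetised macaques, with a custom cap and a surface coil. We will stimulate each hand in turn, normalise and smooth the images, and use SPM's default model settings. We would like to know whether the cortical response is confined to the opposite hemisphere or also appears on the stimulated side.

Your conclusion may rest on an absent response, so establish coverage first. In human EEG-fMRI, cortex can be dark enough for SPM to exclude it, after which it looks inactive. This is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8. For macaques and your hardware, treat it as a reason to inspect the whole brain.

1. Overlay every animal's mask and the group mask on anatomy, and quantify somatosensory coverage on each side. A voxel missing from one animal is lost for all six.
2. Compare any holes with the mean functional images. If coverage and intensity are intact, proceed normally.
3. If usable cortex is excluded, multiply each animal's smoothed volumes by G / M, where M is its smoothed mean and G is the six-animal average. Guard against tiny denominators, refit and recheck. This is workable in humans, though not demonstrably better than changing the mask.
4. Darkening common to all six will remain. For that, try a lower intensity threshold with an explicit brain mask, which may let in noisy voxels.

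Compare temporal signal-to-noise between hemispheres before testing laterality, and report cortex without usable signal as not assessable.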